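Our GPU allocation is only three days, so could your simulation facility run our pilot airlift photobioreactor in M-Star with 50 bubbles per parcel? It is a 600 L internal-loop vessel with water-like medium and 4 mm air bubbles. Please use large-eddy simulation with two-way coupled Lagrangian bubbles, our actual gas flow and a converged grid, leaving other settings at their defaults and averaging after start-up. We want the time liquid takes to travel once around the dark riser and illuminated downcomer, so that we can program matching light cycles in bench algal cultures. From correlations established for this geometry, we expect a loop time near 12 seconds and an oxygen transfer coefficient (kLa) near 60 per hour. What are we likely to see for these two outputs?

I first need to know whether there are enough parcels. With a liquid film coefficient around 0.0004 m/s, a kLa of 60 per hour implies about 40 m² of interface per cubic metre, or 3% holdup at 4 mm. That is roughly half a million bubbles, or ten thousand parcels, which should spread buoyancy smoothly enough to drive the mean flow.

That assumes the liquid feels all fifty bubbles in each parcel. With no impeller, their push is the only thing turning the loop, so any softening of it would go straight into the circulation time. Physics cannot tell me what a program does by default. Limited testing of M-Star indicates that it multiplies one bubble's force by the parcel count raised to a third-law coupling exponent, normally 0.5. Fifty bubbles then push like seven, and in a pilot airlift the liquid tends to move at about half its proper speed.

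Oxygen transfer would give little warning. The area of all fifty bubbles is still counted, and slower liquid keeps gas in the riser longer, so kLa tends to change only slightly.

As requested, then, I expect a loop time of roughly 24 seconds alongside a believable kLa near 60 per hour. The bench cultures would get light cycles about twice too long.

I would keep 50 bubbles per parcel but set the exponent to 1, which generally restores circulation at this scale while preserving the time saving. Before anyone programs the lights, I would compare mean liquid velocity with a short run that tracks bubbles individually.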